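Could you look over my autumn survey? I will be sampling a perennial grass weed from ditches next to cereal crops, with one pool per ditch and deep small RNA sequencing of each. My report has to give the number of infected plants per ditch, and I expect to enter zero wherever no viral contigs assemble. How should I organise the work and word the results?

Screen every pool by RT-PCR for all viruses found anywhere in the survey, confirm the products by sequencing, and count by testing each plant in the positive pools. Keep individual extracts for this. Mostly positive grass pools can yield no contigs, however strong the neighbouring libraries are.

You could safely write that any misses "most likely reflect scant viral small RNA in some infected plants". Writing that "silencing was weakened" would go too far. Until a contig-free pool has had RT-PCR, replace its zero with "not detected by sequencing; number infected undetermined".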